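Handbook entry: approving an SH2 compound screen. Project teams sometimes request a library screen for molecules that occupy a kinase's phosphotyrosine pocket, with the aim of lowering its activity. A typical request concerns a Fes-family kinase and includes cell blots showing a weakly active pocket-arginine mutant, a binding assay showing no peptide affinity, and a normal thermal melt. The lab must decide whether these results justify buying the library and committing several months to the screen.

1. List the active-state SH2–kinase contact residues. A folded mutant might lose activity through this surface, an effect that a competing compound need not reproduce.
2. Require assigned, ligand-free ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains, wild type and mutant. This is the essential check, because melts miss local changes. Match pH, salt, temperature and concentration, since each can move peaks.
3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] by residue. Flag vanished peaks and shifts about two standard deviations above the barely moving majority, because dispersion alone shows only folding.
4. Map the flags. Confinement to the pocket supports approval, whereas spread to the interface leaves the rationale uncertain.
5. In uncertain cases, postpone purchase until a cleaner pocket mutant loses activity or ligand stimulates purified wild-type kinase. Either links binding to activity more directly.
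6. Assay an interface mutant with normal binding, to see whether the contact itself matters.
7. Never reject a target on shifts alone. They can reflect charge changes, and evidence for this complication is limited.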